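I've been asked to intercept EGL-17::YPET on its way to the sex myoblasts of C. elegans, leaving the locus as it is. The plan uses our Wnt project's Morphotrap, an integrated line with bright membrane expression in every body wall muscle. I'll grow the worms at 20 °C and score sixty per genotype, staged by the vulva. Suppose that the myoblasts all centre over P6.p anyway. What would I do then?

The obvious worry would be patchy transgene expression, but this line is integrated and bright in every muscle.

What remains is that I am treating a binder's presence as evidence of binding, on the strength of its performance with a different protein. Even a well-expressed trap can miss a target with the right tag. Whenever it does, the biology carries on undisturbed, and it is tempting to decide that free ligand was never needed.

Centred myoblasts would tempt me in just that way, and they are what I should expect. Muscle Morphotrap captures no visible EGL-17::YPET, although it works for Wnt. No one knows the cause, so I have no basis for tinkering with linkers, and scoring more worms wouldn't help.

I would switch to the receptor, choosing EGL-15(5A), because 5B serves LET-756. I'd insert a single copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH at a safe harbour and cross in the tagged ligand and a myoblast outline marker. After subtracting gut autofluorescence, I should see ligand on muscles near the source only with the sink. That is known for the mNeonGreen fusion, and I must confirm it for YPET.

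Only about half the myoblasts should be misplaced, mostly stopping short on the posterior side, so position alone won't tell me which cells lost ligand. I'll measure it within correctly positioned cells, at the one-cell and eight-cell stages, and compare with matched controls by a Mann–Whitney test.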